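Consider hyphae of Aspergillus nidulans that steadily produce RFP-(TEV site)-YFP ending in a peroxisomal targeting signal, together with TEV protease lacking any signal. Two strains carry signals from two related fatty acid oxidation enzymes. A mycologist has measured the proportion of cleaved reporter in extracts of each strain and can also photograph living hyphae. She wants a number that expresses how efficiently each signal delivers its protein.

Follow one newly made molecule. It is imported with rate constant k_import or cut in the cytosol with rate constant k_cut, so its probability of being imported first is

f = k_import/(k_import + k_cut).

It is tempting to equate the intact fraction in an extract with f. Yet peroxisomal cargo crosses folded and may bring bound protease along. If a fraction q of the molecules imported intact is subsequently cut, then

intact fraction = f(1 − q).

One measurement now has two unknowns. As q approaches one, signals differing tenfold in f both give almost completely cleaved reporter. An import-deficient mutant cannot supply q, because it has no imported pool.

We therefore want an observable that is independent of q, and the position of RFP provides it. Cytosolic cleavage separates RFP from the signal permanently, while internal cleavage moves nothing. Assuming similar RFP stability and brightness in both compartments, peroxisomes hold a share f and the cytosol holds 1 − f.

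Let peroxisomes occupy a fraction v of the cell. Brightness follows concentration, so the peroxisomal to cytosolic ratio is

B = (f/v)/[(1 − f)/(1 − v)],

which rearranges to

f = Bv/(Bv + 1 − v).

The procedure follows from these assumptions. Equalize reporter expression, and survey a roughly hundredfold span of protease along with none. In confocal images, require punctate RFP without protease and punctate YFP in every condition. To keep k_cut equal, compare strains at the same protease level, choosing one where neither red pool is too faint to measure. Draw peroxisome masks from YFP, calculate B from background-corrected mean RFP intensities, and insert a v estimated for these hyphae in this medium. The greater f identifies the better signal.

Optical blur and uncertainty in v limit accuracy. Moreover, support for protease entry is indirect and comes from budding yeast. Check the ordering independently by attaching each signal to an enzyme whose substrate crosses the membrane poorly. Better import should yield less product relative to a matched strain lacking Pex5.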